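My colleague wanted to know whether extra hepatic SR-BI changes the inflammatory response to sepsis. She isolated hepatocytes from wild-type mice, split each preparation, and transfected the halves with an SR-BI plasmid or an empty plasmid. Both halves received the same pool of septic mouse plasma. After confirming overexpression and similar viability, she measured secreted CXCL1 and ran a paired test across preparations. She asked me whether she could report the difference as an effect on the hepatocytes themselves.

Her interpretation is sound. The concern with hepatic SR-BI overexpression arises in living mice, where the liver can apparently draw HDL cholesterol away from the adrenals. The resulting weak corticosterone response can masquerade as an immune phenotype, which is why survival experiments need steroid and vehicle groups within every genotype.

Here, overexpression began after the cells had left wild-type donors. The two halves of each preparation shared their hormonal history, and whatever corticosterone the plasma contained was supplied equally to both. No adrenal gland could have responded to the construct. Staining donor adrenals or adding replacement groups would therefore resolve nothing about this comparison.

She should proceed with the paired analysis. Replicate wells should be averaged within each condition, with the donor mouse as the unit of replication, and the paired difference should be reported with its confidence interval. The empty plasmid controls for transfection, and the viability check addresses unequal cell loss. She can conclude that SR-BI overexpression changes CXCL1 release from cultured hepatocytes exposed to septic plasma.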